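**Predicting a cleavage mutant's behaviour**

Cell assays of shortened binding motifs are used to judge affinity for 14-3-3, a protein that recognises phosphorylated tails. Removing the final residue, though, reduces phosphorylation as well as affinity, so a moderate loss of affinity can resemble total failure to bind.

Active-site mutants of intramembrane proteases can mislead too. The residues that cut substrates may also shelter an intact partner, whose decline is then wrongly attributed to absent proteolysis. In each case, the altered residues had a second job.

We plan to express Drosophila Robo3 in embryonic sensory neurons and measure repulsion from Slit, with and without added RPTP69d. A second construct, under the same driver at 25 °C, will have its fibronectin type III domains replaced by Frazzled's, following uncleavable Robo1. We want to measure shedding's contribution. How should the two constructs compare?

Here too, a structural change is being equated with one missing activity, although the readout will register everything it disables. Robo3's second job is engaging RPTP69d, which enhances its surface presentation and repulsion. The chimera may therefore repel weakly and gain little from added RPTP69d, making shedding appear essential.

That prediction is untested in flies. In cultured cells, however, the swap removes detectable RPTP69d binding and, unlike the protease mutations, leaves cutting untouched. Both properties must therefore be screened in any replacement:

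1. Map the cut using differently tagged ends, blotting lysate and medium.
2. Introduce small local changes, taking care near the membrane, where RPTP69d may bind.
3. Calculate fragment divided by fragment plus full-length receptor, using the cytoplasmic tag, and require a clear drop.
4. Advance only variants that still bind Slit and RPTP69d and show the usual surface gain with RPTP69d.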